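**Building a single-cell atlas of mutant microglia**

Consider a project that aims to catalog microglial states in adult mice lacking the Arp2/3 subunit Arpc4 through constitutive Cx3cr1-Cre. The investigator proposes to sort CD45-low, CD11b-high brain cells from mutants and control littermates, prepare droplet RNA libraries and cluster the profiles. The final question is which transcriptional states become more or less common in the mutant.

An atlas can contain only what the sorter delivers. In these adult mutants, reactive microglia keep their low CD45 but separate into CD11b-high and markedly CD11b-low populations. The proposed sort would discard the latter, distorting state frequencies in a way that deeper sequencing cannot repair.

Sort all live, single CD45-positive cells instead, applying the same rule to mutants, littermates and Cre-only controls. Keep the CD11b antibody in the panel and record its full range without using it to select cells. These records give each animal's high and low shares independently of sequencing.

Assign identity afterward from many genes together, setting aside lymphocytes, monocytes and neutrophils at that stage. Do not make P2RY12 or TMEM119 a condition of inclusion, because these familiar microglial markers are also reduced in this line. Whether the CMD11b-low cells are altered microglia or macrophages from blood or brain borders is unsettled, so macrophage-like clusters should remain in the analysis.

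Finally, calculate each state's frequency per mouse within the combined microglia and macrophage pool, and compare those values between genotypes.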